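Most cytometrists would take a falling green-to-red reporter ratio to mean that the green gene has been turned down. In yeast that have run out of glucose, it needn't. Some cells acidify, which probably quenches the green protein while the red one holds up, creating an apparent difference in expression.

Another yeast assay measures disposal of the endoplasmic reticulum by the release of a tag during digestion. The reducing agent DTT promotes disposal, yet can look feeble, probably because it also inhibits digestion. Both methods assume that signal is produced equally efficiently in every condition. We ask users to examine that assumption in projects such as this.

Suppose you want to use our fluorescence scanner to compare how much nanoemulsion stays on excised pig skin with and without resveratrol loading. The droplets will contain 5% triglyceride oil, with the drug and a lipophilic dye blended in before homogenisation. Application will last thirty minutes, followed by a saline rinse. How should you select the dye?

Your test substance will be crowded together with the source of your signal, and anything that shifts the signal per unit will masquerade as a shift in quantity. Resveratrol stands where starvation and DTT stood, and dye emission where green fluorescence and tag release did. Dimming would suggest that loading worsens retention, and brightening that it helps.

Spectra alone cannot clear a dye. In perfluorocarbon/olive oil emulsions, curcumin dims the spectrally remote DiD but hardly affects its homologue DiR. This is unexplained, so it justifies checking your drug and carrier without telling us which dye will pass.

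Bring us loaded and drug-free emulsions for each candidate, matched in oil, cosolvent and processing, and include independent batches. We will resuspend them and read triplicates at fixed gain, neat and in twofold water dilutions to 1:16. Select a dye for which (loaded − blank)/(drug-free − blank) stays at 1 within batch variation. If none qualifies, use a separate calibration for each formulation.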